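A faint red halo around bright root cells looks like weak gene activity in the surrounding tissue. With an mCherry reporter directed to the endoplasmic reticulum, it can instead be free protein that has moved next door. A cell may display what it never made.

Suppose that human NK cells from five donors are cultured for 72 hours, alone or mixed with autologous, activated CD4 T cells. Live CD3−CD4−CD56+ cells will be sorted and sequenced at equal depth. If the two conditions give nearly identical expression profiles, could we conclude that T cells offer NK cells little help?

This sort assigns identity by molecules that neighbours could have supplied, and such molecules collect on the cells nearest the source. CD3 is the wandering reporter, and NK cells that touched T cells form the halo. Since help also requires contact, discarding them probably shrinks the measured difference.

The conclusion would be premature. Up to about 40% of NK cells acquire CD3 in such cultures, and dim CD4 staining appears too. Mark the NK cells with CFSE beforehand in both conditions, and sort live, dye-positive singlets with NK markers, including those dim for CD3 or CD4. To check the dim cells, sort some separately and compare their CD5, CD4 and CD40LG transcripts with those of T cells. Borrowed protein should bring little of this RNA.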